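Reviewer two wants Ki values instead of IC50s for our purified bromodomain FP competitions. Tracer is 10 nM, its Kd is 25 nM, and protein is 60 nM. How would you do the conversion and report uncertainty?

I'd use the Nikolovska-Coleska correction, because Cheng-Prusoff ignores the substantial depletion at your concentrations. For competitive binding to one site at equilibrium:

1. Calculate the starting condition. The binding quadratic gives 6.8 nM bound tracer and 53.2 nM free protein (P0).
2. At half displacement, free tracer (L50) is 6.6 nM and inhibitor-bound protein is 43.7 nM, so free inhibitor (I50) is IC50 minus 43.7 nM.
3. Apply Ki = I50/(1 + L50/Kd + P0/Kd), which becomes Ki = (IC50 − 43.7 nM)/3.39. An IC50 of 500 nM gives about 135 nM.

Convert each independent experiment separately and report the geometric mean Ki, n and a 95% confidence interval calculated on log Ki. To include uncertainty in tracer Kd and active protein concentration, repeat the calculation over several thousand random draws of those values and the mean log IC50, then take the central 95%.

IC50s below roughly 90 nM depend heavily on the protein concentration, so I'd report these as upper bounds (Ki below about 15 nM) or repeat with less protein. Fitting the raw curves to Wang's exact competition model is a good alternative for potent compounds. Either way, use anisotropy for fitting, since it is linear in fraction bound when brightness is constant, and list the IC50s alongside the Ki values.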